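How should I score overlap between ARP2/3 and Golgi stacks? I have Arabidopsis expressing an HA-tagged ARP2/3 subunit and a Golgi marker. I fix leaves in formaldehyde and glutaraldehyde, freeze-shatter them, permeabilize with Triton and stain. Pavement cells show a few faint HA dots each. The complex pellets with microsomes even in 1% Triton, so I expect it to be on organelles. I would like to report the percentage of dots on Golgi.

**Best answer:** Restain before scoring, because those dots may be leftovers. ARP2/3 can wash out of aldehyde-fixed cells despite resisting Triton in microsomes, and your percentage would then describe only what survived.

Anchor the complex with the amine-to-thiol crosslinker MBS before and during fixation. Dilute it from dry DMSO at the last moment into PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9) containing 0.05% Triton and no Tris, glycine or thiols.

At room temperature, give leaves 20 minutes in 400 µM MBS without aldehydes, then an hour in 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde. Wash, shatter, and permeabilize for an hour in PBS with 0.1% Triton. Rinse and apply antibody in PBS with 0.05% Triton and 50 mM glycine. Simply switching to saponin is an untested shortcut.

The evidence is qualitative and from one lab, so image leaves with and without MBS, plus untagged leaves, at matched settings. Then score overlap only in cells where an actin co-stain proves that antibodies got in.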